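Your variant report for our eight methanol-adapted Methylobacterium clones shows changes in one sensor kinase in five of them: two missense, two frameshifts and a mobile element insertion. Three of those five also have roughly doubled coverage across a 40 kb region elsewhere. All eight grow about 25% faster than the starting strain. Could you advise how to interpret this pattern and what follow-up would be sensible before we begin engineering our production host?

The kinase mutations are very likely adaptive, and it is your best first engineering target. Five different mutations in one gene are strong evidence of selection, and the frameshifts and insertion point to lost or reduced function. Check their positions, because clustering near one end could indicate an altered protein. A deletion often mimics such alleles, but even early disruptions may leave some activity, so removing the gene can have a different or even opposite effect.

The 40 kb region is probably a duplication, and its benefit is less certain. Clones with and without it grow similarly, so it may add little. Check its boundaries for insertion sequences or other repeats, which allow frequent duplication, and confirm that it isn't a separate plasmid whose copy number has risen. Junction PCR or long reads should settle the structure.

The three clones without kinase mutations grow just as well, so there is at least one other route. Examine them for changes in the partner response regulator, the kinase's promoter and likely target genes, including insertions and structural variants. Hits in the same pathway would strengthen the case, while unrelated ones might be worth combining with it.

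I would first rebuild one exact frameshift and one missense allele at the native locus in the ancestor, with an unmarked, in-frame deletion for comparison. Also restore the wild-type allele in two evolved clones, one with the duplication and one without. Compare these with their parents on methanol, using at least four biological replicates. If a rebuilt allele gives most of the 25% and repair removes it, you have your edit. Use the deletion only if it does as well. If the rebuilt alleles fall short, test those clones' other mutations. Pursue the duplication only if its carrier keeps an advantage after repair, and integrate an extra copy of the responsible genes, since tandem duplications are unstable.

Before committing, test the edit in the production host at process methanol concentrations, measuring titre and yield as well as growth. Losing a sensor can cost stress tolerance, so include a methanol pulse and a feed interruption.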